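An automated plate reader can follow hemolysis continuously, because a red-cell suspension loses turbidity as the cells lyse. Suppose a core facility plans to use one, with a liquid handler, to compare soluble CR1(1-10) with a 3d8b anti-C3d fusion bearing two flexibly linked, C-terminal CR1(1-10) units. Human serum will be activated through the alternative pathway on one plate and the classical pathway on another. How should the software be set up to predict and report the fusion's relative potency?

The software should hold a potency figure for each pathway. In human-serum hemolysis and C5b-9 ELISAs, fusions of this kind have roughly 6 to 12 times the molar potency of the monomer in the alternative pathway. A preset factor of two, based on the unit count, therefore underrates them about three- to sixfold. A large factor applied to both plates errs the other way, since their strong classical-pathway inhibition lacks that extra gain. The range is only a rough guide and should not be programmed as an acceptance limit.

Enter concentrations as moles of intact protein. Place dilution series of both proteins on each plate, with the same serum conditions and the same reading time for both. Convert turbidity to percentage lysis using unlysed and fully lysed controls, and fit each half-maximal inhibitory concentration (IC50). For each plate, calculate:

Gain = monomer IC50 ÷ fusion IC50

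Compare the two gains without averaging them. When they differ, the first thing to try is storing each as the expectation for its own pathway. Build the report template with both fields from the outset.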